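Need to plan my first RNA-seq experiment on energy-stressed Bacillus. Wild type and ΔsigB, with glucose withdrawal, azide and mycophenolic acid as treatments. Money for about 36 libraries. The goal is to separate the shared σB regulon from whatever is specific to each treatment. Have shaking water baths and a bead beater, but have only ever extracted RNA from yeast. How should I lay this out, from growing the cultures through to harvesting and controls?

I'd use two strains, five conditions (three treatments plus early and late untreated controls) and three biological replicates. That makes 30 libraries, leaving six for repeats.

Pilot the treatments first, measuring ctc or gsiB by RT-qPCR at 0, 5, 10, 20 and 40 minutes. Continue hourly to about eight hours for mycophenolic acid, which can take hours to induce σB, probably because it acts indirectly by depleting guanine nucleotides. Its timing in your medium is uncertain. If it doesn't induce, substitute CCCP or phosphate limitation, or keep it deliberately as a growth inhibition comparison. If everything can be harvested together, drop the late control and add a fourth replicate.

- Grow both strains in one defined glucose medium at 37 °C, with flasks no more than a fifth full, to an OD600 of about 0.3. Run one complete replicate per day from fresh colonies.
- Filter each culture, wash with warm glucose-free medium and split it into the five conditions, restoring glucose to all but the withdrawal arm. This equalizes handling, but check in the pilot that it doesn't itself induce σB. Match the solvent across flasks.
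- Try about 1 to 5 mM azide and 60 µg/ml mycophenolic acid. Harvest azide, withdrawal and the early control near peak induction, probably at 10 to 20 minutes. Harvest mycophenolic acid on its plateau with the late control, diluting both into matching warm medium as needed to avoid stationary phase.
- Mix 5 to 10 ml of culture straight into two volumes of RNAprotect Bacteria, then pellet and freeze. Chilling or spinning live cells can change the transcripts you're measuring.
- Bead beat in phenol-based lysis reagent with 0.1 mm beads, smaller than those for yeast, using three 45-second bursts with cooling between. Follow with a column and DNase, and aim for a RIN above 8. Practise on spare pellets first.
- Request stranded libraries with bacterial rRNA depletion, since the poly(A) selection used for yeast won't work. About 10 million reads each is ample.

In DESeq2, fit day, genotype, treatment and the genotype by treatment interaction, comparing each treatment with its time-matched control. Genes whose induction depends on sigB across treatments are your shared regulon, while responses retained in the mutant are σB-independent. Test treatment specificity with direct contrasts, because overlapping significance lists exaggerate differences. Some differences will also reflect exposure time.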